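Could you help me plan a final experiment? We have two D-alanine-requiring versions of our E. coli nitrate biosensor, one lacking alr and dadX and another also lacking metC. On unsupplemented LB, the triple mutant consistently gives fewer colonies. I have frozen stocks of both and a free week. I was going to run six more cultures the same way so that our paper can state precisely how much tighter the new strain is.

Spend that week adding a second medium. LB can miss escapees, probably because their weakened walls rupture, and your improvement may vanish once they survive. Extra replicates would only sharpen a biased ratio.

Split each washed culture of both strains between LB and brain-heart infusion agar with 10% sucrose and 5 mM magnesium sulfate. Include plates with 200 µg/mL D-alanine for viable counts. Wait for colony numbers to settle, then verify escapees on their original selective agar. Publish escapees per viable cell and the strain ratio for each medium, with confidence intervals, judging containment by the higher frequency.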